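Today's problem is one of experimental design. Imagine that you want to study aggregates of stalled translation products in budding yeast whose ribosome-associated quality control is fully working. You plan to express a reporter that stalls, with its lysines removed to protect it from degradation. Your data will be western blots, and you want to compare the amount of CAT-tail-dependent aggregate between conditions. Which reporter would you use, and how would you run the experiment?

The signals on these blots begin with a chain stuck on a ribosome. Ltn1 can ubiquitylate its lysines and send it for degradation, while Rqc2 adds the alanine-threonine tails that drive aggregation. If you could delete LTN1, an ordinary reporter would do. With Ltn1 present, removing lysines allows tailing, but it does not guarantee visible aggregates.

Lysine-free GFP stalled at rare arginine codons makes the point: it has tails, yet no aggregates show in plain extracts. Lysine-free Protein A ZZ on a ribozyme-cleaved message gives both a tail smear and an aggregate-like smear, though that evidence is limited and rests on migration. We don't know why they differ. GFP aggregates may be too scarce, or the stall trigger or HA tag number may matter.

So borrow the whole construct. Put three HA copies at the N terminus of ZZ, replace every lysine with arginine using yeast-preferred codons, and leave none in the junctions. Continue into a hammerhead ribozyme and in-frame GFP without a stop codon.

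At the bench, clear gently, say five minutes at 1,000 g, because 16,000 g pellets aggregates. Boil in SDS and blot all the way to the wells. Expect one smear just above the monomer position, another far higher, and no clear monomer band. A sharp full-length fusion comes from uncleaved message and is not an aggregate.

Run the lysine-containing version and controls that stop before the stall, in wild-type and rqc2Δ cells. Add an ordinary reporter in ltn1Δ cells, and fix extraction or transfer if it shows no aggregates.

If you get only tails, try proteasome inhibition with immunoprecipitation. For lysine-free GFP, that reveals aggregates using 75 µM MG132 for two hours in medium with 0.1% proline and 0.003% SDS, though these need not represent untreated cells.

Accept your reporter only when your own assay shows a smear near the wells that goes away without RQC2.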